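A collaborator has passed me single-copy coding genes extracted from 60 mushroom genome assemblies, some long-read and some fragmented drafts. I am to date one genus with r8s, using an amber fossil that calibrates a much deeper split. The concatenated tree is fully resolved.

That lone, distant calibration catches my eye. My age will scale with the genus's depth relative to that split, so misaligned outgroups or incomplete drafts could shift it by tens of percent without disturbing the topology. Bootstrapping one matrix would hide this.

I will make nucleotide and codon-aware alignments and filter genomes at three completeness levels, keeping those defining both nodes. With the calibration fixed, I will redo branch lengths, smoothing cross-validation and bootstrap dates for all six, then report their sensitivity range alongside the estimate from the soundest data.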